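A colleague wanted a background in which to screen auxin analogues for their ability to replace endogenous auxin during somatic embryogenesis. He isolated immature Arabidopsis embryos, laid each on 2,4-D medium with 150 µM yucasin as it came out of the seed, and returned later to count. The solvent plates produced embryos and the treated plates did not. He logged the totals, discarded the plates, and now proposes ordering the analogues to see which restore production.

The explants went from seed to yucasin with no time in between, and nobody recorded whether they lived. Such immediate exposure can kill every explant. His result is therefore inconclusive, whatever the solvent plates did, and a screen on this background could reject useful analogues simply because the tissue was dead.

Before ordering, he should rebuild the baseline. All explants should spend one day on solid B5 with 2% sucrose and 4.5 µM 2,4-D, then move to that medium with 50, 100 or 150 µM yucasin, or matched 0.1% DMSO. He should note throughout whether they grow or bleach and arrest. On day 14 they go to half-strength MS with 1% sucrose and no 2,4-D, for counting a week later. Because the lethality rests on one laboratory's observation, a directly plated group is a useful check.

The screening dose should reduce yield in living explants, even if the reduction is partial. Once titrated IAA restores yield at that dose, he has a positive control against which to judge the analogues.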